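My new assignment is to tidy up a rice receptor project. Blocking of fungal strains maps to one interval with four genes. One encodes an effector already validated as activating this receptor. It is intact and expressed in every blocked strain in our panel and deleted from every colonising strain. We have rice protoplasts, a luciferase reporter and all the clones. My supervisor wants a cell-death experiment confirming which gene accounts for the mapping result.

I should run the ordinary pairwise screen, putting each candidate with the receptor and looking for death. I would add rescue wells containing receptor, effector and candidate if colonising strains still expressed an intact recognised effector, or if that effector lay outside the interval. The map might then be pointing to a suppressor. Here the validated effector sits inside the interval, and its deletion accounts for every colonising strain, leaving nothing for a suppressor to explain.

I will use receptor alone as the baseline, reducing its DNA if it kills by itself. Each available candidate allele goes in with and without receptor, with a neutral construct keeping total DNA equal. I will compare luminescence within each protoplast preparation and repeat with independent preparations.

I expect the effector to lower the signal only when the receptor is present, and its neighbours to leave the signal unchanged. If that holds, I will report ordinary recognition, lost through deletion, and present the assay beside the panel's genotypes.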